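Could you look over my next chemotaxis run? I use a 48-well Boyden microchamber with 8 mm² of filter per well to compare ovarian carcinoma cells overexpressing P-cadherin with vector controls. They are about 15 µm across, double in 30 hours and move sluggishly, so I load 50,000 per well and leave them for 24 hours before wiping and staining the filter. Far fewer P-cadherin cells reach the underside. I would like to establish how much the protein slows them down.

First find out whether it slows them at all. At your loading, even well-dispersed cells land touching one another. P-cadherin may then hold them together above the filter, so that faster cells could appear slower. The most useful change is to load far fewer cells and fix sooner.

1. Calculate coverage as cell number × footprint ÷ filter area. Each cell covers about 177 µm², so 50,000 fill your 8 mm² before they spread.
2. Load about 5,000 cells per well. This gives roughly 10% coverage, equivalent to 2 × 10⁴ in a 24-well insert. Keep parallel wells at 50,000 to measure migration under crowding.
3. Pilot both lines at both loadings, since controls alone cannot expose the problem. Start with 4, 8 and 16 hours, all below your doubling time. Because the wells share a filter, each time needs its own run.
4. Examine the upper face before wiping. Choose the earliest time with countable migration at which both sparse cultures remain mostly single cells.
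5. If few cells cross, count each well's entire filter area and add wells before adding cells or hours.
6. Divide the P-cadherin count by the vector count for each loading and time. Compare loadings at matched times to separate crowding from duration.
7. Check adhesion by shaking single cells in a nonadhesive dish at about 80 rpm for 15 minutes, then counting clusters of more than ten cells.
8. If your cells shed P-cadherin, put each line's conditioned medium beneath parental cells, because soluble and surface forms may act in opposite directions.

Similar ratios at both loadings would make crowding an unlikely explanation. If the ratio shifts or crosses one, report both without pooling, and take the sparse value as the better estimate of individual motility. Evidence for such reversals is limited, and the crossover density is unknown, so let your own comparison decide.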